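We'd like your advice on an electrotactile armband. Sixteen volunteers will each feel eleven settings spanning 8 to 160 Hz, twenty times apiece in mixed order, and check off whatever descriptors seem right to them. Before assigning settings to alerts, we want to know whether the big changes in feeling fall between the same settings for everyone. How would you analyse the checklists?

Start within each volunteer. Calculate x(a,k), the share of felt presentations of setting a given descriptor k. Then find d(a,b) = √Σₖ(x(a,k) − x(b,k))² for all 55 pairs of different settings.

This matters because volunteers describe identical stimulation differently. One may switch to "stinging" just where another switches to "vibrating." Correlating descriptors can badly underestimate that agreement, and subtracting descriptor baselines cannot line those switches up. Distances capture both.

Finally, calculate Pearson's r between each two volunteers' distances, and use those correlations to judge whether the big changes coincide.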